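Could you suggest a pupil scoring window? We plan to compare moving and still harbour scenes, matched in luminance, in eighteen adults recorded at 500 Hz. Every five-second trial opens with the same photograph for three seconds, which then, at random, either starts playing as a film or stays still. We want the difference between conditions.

The issue with any evoked response is whether trimming its beginning removes a difference that later closes, much as a weak T cell receptor catches up with a strong one overnight. Pupils can distinguish image categories from about 350 ms, so cutting the first second or two can lose a brief response, such as constriction to an illusion.

That requires conditions to differ during the discarded period. Yours are identical for three seconds, and observers cannot know which is coming, so there is no early difference to lose. Drop the first two seconds as usual, take your baseline just before the three-second mark, and compare mean change over the remaining two seconds within participants.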